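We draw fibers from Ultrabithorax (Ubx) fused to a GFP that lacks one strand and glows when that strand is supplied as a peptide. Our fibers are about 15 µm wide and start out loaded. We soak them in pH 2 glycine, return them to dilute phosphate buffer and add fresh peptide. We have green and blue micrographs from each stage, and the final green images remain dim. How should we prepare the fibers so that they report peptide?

Start from what makes the signal. Green fluorescence is roughly background plus a term proportional to the number of refilled pockets, so a pocket must be both empty and accessible.

Acid empties it by making the protein positive and self-repelling, which makes low salt look ideal. Neutralization, however, restores the negative residues around the pocket. These apparently stick to positive Ubx and shut peptide out, even though GFP's net charge is small.

Dissolved ions screen this attraction, so they must already be present when the charges return. Strip in 100 mM glycine-HCl, pH 2.0, then wash three times in 100 mM sodium phosphate, pH 8.0, with 1.25 M NaCl in both. Incubate overnight at 25°C with 120 µM peptide in that phosphate buffer with 0.5 M NaCl.

Background sets the upper bound. Stripping and refolding at 0.5 M screens too little, but 1.5 M leaves fibers bright, perhaps with trapped peptide. Therefore maximize the ratio of signal with peptide to signal without it, expecting an optimum at 1.0–1.25 M. The mechanism is inferred, so confirm that ratio on your fibers.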